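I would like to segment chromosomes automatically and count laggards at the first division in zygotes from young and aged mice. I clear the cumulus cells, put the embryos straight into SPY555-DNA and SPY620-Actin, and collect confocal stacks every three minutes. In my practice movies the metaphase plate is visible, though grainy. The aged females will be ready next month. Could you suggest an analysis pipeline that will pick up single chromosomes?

First, remove the zona pellucida before staining, because segmentation will miss chromosomes lost in noise. Although the dyes are small, removal reportedly makes mouse zygote labeling much stronger. Watch the embryos in acid Tyrode's, retrieve them the moment the zona dissolves, wash through several KSOM drops, and then stain. Treat both age groups alike. This rests on one laboratory's qualitative observation, so check intact and stripped siblings at identical, unsaturated settings. Choose exposure and segmentation thresholds afresh on stripped embryos, since your practice settings may saturate them and deliver needless light.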